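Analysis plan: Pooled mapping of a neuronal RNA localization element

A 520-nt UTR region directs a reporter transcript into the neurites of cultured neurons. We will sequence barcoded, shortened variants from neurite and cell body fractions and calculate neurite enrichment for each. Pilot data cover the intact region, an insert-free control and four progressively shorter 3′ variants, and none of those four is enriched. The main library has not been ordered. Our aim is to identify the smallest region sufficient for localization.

The boundary will be set by the shortest reproducibly active variant, however many longer variants fail. We will not fit a single drop-off point or force activity to decline with length. Adjacent cuts can leave remnants of the same dispensable structure, which may disable the core until a deeper cut removes them. Extra barcodes and replicates would simply reproduce those failures.

1. We will predict or probe the structure before ordering the library and include variants lacking whole domains. Cutting in unpaired sequence is not sufficient protection.

2. Endpoints will span the region from both directions, continuing well past the pilot failures. Several will sit 5–10 nt apart just beyond each domain's inner edge. Where the fold is uncertain, we will cut every 20–25 nt.

3. Retained activity will be calculated from enrichment as (variant − no insert)/(intact − no insert), with a cutoff based on scatter among control barcodes. Active variants establish that the removed sequence is dispensable in this reporter. Inactive variants will be recorded as ambiguous.

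4. The shortest active variant in each direction will define a provisional boundary, preferably with active neighbors. Mapping will end only when deeper cuts, including loss of the next whole domain, remain inactive. If nothing recovers, the conventional boundary will stand.

5. We will combine the two trims to detect redundancy between the ends. We will also check that the resulting core depends on the same transport machinery as the intact region.

6. Internal mutagenesis will follow. Each deletion will be compared with an equal-length scrambled replacement and with length restored at either end. Rescue will suggest a length or spacing requirement.

7. We will test the core and intact region at a second position, retaining flanks for constructs that move the element.

Evidence for recovery after deeper trimming is limited, and its frequency is unknown. Any recovery here could reflect folding, junctions or spacing, so we will not assign a mechanism from enrichment alone.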